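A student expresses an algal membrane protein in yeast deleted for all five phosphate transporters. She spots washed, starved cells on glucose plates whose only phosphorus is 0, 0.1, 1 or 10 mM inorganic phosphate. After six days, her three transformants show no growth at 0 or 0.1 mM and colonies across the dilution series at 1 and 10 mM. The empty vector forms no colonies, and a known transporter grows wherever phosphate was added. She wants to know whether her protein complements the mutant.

**Question 1. When can plates like these miss a real transporter?**

They can miss one that imports too little phosphate to support growth by itself, so that it resembles the empty vector throughout the series. Such a candidate should be retested with and without 1 mM glycerol-3-phosphate, which covers part of the phosphorus demand and may expose a small advantage.

**Question 2. Does the blank at 0.1 mM make that retest necessary?**

It does not. At 1 and 10 mM, her protein supports colonies on inorganic phosphate alone while the empty vector fails. That is the strongest outcome these plates can give, so she should score it as complementation and leave the medium unchanged. Failure at 0.1 mM could reflect low affinity or modest expression, which spots cannot distinguish.

**Question 3. How should she proceed?**

She should confirm the growth advantage in liquid medium with 1 mM phosphate, using at least three biological replicates. Radiolabeled phosphate uptake, corrected for the empty vector, can then prove transport and provide kinetics. The protein's function in the alga remains a separate question.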